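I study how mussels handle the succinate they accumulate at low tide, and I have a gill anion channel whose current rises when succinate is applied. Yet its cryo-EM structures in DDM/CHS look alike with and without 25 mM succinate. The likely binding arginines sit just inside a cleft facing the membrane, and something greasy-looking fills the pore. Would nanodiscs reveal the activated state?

Try a preparation without CHS before making nanodiscs. Cholesteryl hemisuccinate is essentially your ligand attached to a sterol. Anchored in that cleft, it could hold the arginines despite abundant free succinate and favor a lipid-blocked pore in both samples.

Exclude it from every buffer, including solubilization, and repeat both conditions. Sort particles by pore and cleft contents with symmetry off, since clearing lipid may barely move the backbone. I am extrapolating from one malate-responsive channel, so treat this as a test. If the classes stay the same, membranes and voltage come next.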